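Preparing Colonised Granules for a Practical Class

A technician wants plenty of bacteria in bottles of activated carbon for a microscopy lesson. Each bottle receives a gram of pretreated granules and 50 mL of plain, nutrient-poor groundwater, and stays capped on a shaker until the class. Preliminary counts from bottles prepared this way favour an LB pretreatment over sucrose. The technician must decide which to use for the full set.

A hasty switch to sucrose, borrowed from column practice, would leave these cells short of minerals. Bottle counts mislead when the eventual system has flowing water, which keeps delivering nitrogen and phosphorus to an adsorbed sugar. Here the bottles stay capped with one unsupplemented filling. The total supply is simply concentration × 0.05 L per gram, so even 1 mg/L nitrogen provides only 0.05 mg, against roughly 1.2 mg for a standard sugar load. The preliminary bottles represent the real conditions. Use LB, which carries both elements, and prepare the set as planned.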